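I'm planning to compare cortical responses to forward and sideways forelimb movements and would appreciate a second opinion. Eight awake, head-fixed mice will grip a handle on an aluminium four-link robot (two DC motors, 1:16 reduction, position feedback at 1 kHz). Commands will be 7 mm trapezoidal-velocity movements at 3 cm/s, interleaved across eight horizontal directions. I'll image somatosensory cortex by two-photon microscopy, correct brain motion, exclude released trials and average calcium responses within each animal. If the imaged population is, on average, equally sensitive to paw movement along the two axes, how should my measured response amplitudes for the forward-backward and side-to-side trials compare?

Your forward-backward and side-to-side response amplitudes should be about equal, with a ratio near one apart from ordinary variation between trials and animals.

That prediction depends on the paw receiving the same movement along both axes. A forelimb is stiffer in some directions than others, so it is reasonable to ask whether the mouse could slow or deflect the handle more along one of them. For that to bias your result, the limb would have to exert enough force to alter a 7 mm movement appreciably. As a rough estimate, a mouse forelimb holding a handle produces tens of millinewtons, rising to a few tenths of a newton with a strong pull. Even a small DC motor delivering a few millinewton-metres, geared down 16-fold and acting through links several centimetres long, can supply on the order of a newton. Aluminium links will barely flex under the mouse's load, and the controller corrects position every millisecond, or more than 200 times during a movement lasting roughly a quarter of a second. Any directional difference in tracking should therefore be a small fraction of the travel, and the paw will get essentially the same displacement and speed along both axes.

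The rest of the design supports a fair comparison. Interleaving spreads adaptation, bleaching and changes in arousal evenly across directions. Motion correction limits movement artefacts in the images, and excluding released trials ensures that the paw actually followed the handle.

Individual neurons may still be strongly tuned to direction, but in a population with equal overall sensitivity those preferences will average out. Pool forward with backward trials and leftward with rightward trials within each mouse, then compare the eight pairs of means. You should see the differences scattered around zero, with neither axis consistently ahead.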